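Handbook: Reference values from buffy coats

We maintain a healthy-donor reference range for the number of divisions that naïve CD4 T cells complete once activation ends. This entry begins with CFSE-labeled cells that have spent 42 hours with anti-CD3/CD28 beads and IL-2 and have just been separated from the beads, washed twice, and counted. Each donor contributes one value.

Division plateaus late, when IL-2 blockade alone leaves too few cells to measure.

1. Add anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab (1 µg/mL), because endogenous IL-2 varies.
2. Also add 31.6 U/mL IL-2. With CD25 blocked, this excess sustains survival without prolonging division.
3. Count daily for four days, weighting generation i by its live count/2^i to undo expansion. Record the highest mean generation.
4. Keep antibodies-only controls, since these doses are not widely validated. Expect better survival with IL-2, and lower it if division rises.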